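When is a workaround unnecessary? Researchers may chemically link proteins to RNA, or use ultraviolet light to do so, fearing that the detergent Empigen will separate them. But the exon junction complex locks around RNA and withstands the detergent unaided.

Others collect fresh spiders for RNA sequencing, although specimens kept for years in strong ethanol can serve, probably because dehydration slows decay. Each workaround assumes a loss that need not happen.

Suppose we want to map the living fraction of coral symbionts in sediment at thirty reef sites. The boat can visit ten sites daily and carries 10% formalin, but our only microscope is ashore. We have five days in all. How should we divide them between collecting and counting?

The schedule hinges on whether a signal outlasts harsh handling, as small, durable features often do.

| Treatment | What can remain |
|---|---|
| Detergent | A locked complex |
| Ethanol storage | Readable RNA fragments |
| Formalin | Dye exclusion |

The match implies no common mechanism. Still, rushing ashore with each fresh sample could sacrifice sites needlessly.

On thin evidence, Symbiodiniaceae fixed alive remain golden-brown in trypan blue, while those already dead turn blue. Plan three days of collecting and fixing, then two of counting, concentrating the sparse cells from large sieved samples, staining them for five minutes at 0.16% and reporting a fraction only where enough cells are found. Before committing, confirm that fixed healthy and heat-killed controls still separate after four days, your longest storage time.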